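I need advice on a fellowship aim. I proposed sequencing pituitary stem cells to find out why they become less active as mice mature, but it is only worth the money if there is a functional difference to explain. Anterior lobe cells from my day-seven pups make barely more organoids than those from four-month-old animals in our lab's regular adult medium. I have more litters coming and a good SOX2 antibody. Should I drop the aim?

Keep it until you have repeated the assay with a pared-down medium alongside your regular one. Adult medium contains a mixture of factors that suppresses neonatal organoid formation, so it can conceal the very difference you hope to explain.

1. To your supplemented serum-free DMEM/F12, add RSPO1, EGF, SB202190 and cholera toxin at your existing doses. Skip FGF2, FGF8, FGF10, SHH, IGF-1, noggin, A83-01 and nicotinamide. This change matters most.
2. Make at least three independent preparations at each age and share each between the two media. Seed 10,000 cells per Matrigel dome, keep one feeding schedule, and count together before passaging.
3. Stain some of every starting suspension for SOX2.
4. Compare ages within each medium, treating the pared-down one as primary. Fit age, medium and their interaction, accounting for shared preparations.
5. Check that pup yield rises and adult yield is preserved. A gap of tens of times is plausible, but any adult loss would exaggerate it.
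6. Report organoids per seeded cell and organoids ÷ (cells seeded × SOX2-positive fraction). Pups start with severalfold more stem cells per cell plated, so expect a smaller advantage per stem cell, roughly tenfold.
7. Confirm that the organoids are SOX2-positive and hormone-negative.

If the expected pattern is missing, or you add another age, omit each factor singly and express counts relative to complete medium, watching for gains as well as losses. Combine the factors that prove necessary and test the mixture in every group, because single omissions can miss redundancy. You can leave out IL-6 unless you later want prolonged passaging.

This approach rests on limited evidence at one neonatal age, and the overall recipe is better supported than blame on any one ingredient. Let your own cultures decide. A clear advantage per stem cell would justify the aim, provided you describe its size as dependent on medium.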